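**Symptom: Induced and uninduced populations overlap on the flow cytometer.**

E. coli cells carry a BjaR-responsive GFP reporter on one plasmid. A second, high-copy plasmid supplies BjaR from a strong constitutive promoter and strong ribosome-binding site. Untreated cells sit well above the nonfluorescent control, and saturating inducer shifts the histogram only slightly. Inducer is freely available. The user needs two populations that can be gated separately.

**Likely cause.** The cells contain far more BjaR than they need. The excess activates GFP without ligand and can hold down induced expression. Raising detector gain moves both peaks together, and more ligand adds nothing at saturation.

**Check.** Run cells lacking bjaR. If they remain bright, repair the reporter promoter or block readthrough.

**Remedy.** If they go dark, drop BjaR translation to about 1% or less. Try BBa_B0033, plus a version that also has a poor start codon, and retain strong GFP translation. Expect the off peak to move left, while the on peak may move right.

Titrate old and new strains, subtract autofluorescence from the medians and fit Hill curves. Select the greatest on/off ratio at your working dose, distrusting ratios whose off peak matches blank cells.

**Trade-off.** EC50 rises, so keep the dose at or above EC50 × 19^(1/h), where h is the Hill coefficient. Weaken no further once that fails or the ratio stops growing. The size of the benefit is uncertain in two-plasmid systems, so confirm separation in the histograms.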